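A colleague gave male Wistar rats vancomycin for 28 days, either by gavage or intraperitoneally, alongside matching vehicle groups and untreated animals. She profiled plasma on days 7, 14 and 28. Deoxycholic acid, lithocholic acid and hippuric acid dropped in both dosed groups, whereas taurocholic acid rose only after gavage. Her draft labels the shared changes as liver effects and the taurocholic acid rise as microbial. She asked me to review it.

The liver assignment assumes that injected vancomycin left gut bacteria alone. Mainly renal clearance doesn't guarantee that, and losing bacterially produced bile acids by both routes suggests otherwise. Taurine-conjugated primary bile acids are more selective for gut exposure, but they can stay flat after injection while secondary bile acids fall. Hippuric acid tends to drop by either route and also needs host glycine conjugation, so it settles nothing alone.

I recommended withdrawing the liver label and reanalyzing. She should express values as log10(value / concurrent untreated median), model treatment and day as fixed effects and rat as random, and contrast each group with its vehicle. Ward clustering of the responsive metabolites' t-values comes next. If injection sits with gavage and the secondary bile acid decreases recur across days, subtracting the injected group risks understating the microbial contribution.

Gut delivery after injection, perhaps in bile, is still an inference. I therefore also asked for fecal vancomycin and community profiles from both groups, plus kidney injury markers to help interpret hippuric acid.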